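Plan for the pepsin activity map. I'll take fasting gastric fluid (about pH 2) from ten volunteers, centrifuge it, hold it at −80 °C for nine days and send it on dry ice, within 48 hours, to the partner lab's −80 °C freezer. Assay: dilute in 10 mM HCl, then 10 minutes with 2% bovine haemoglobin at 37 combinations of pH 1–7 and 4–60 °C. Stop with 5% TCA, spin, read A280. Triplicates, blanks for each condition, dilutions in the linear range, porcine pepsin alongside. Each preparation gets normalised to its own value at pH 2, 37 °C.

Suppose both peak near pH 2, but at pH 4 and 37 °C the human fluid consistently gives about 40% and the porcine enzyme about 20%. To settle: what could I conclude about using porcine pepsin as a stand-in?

The first thing I'd weigh is activity lost during storage and shipping. Pepsin is fairly stable in acid, self-digestion is negligible at −80 °C, and carbon dioxide from dry ice will hardly shift fluid already at pH 2. More importantly, any uniform loss cancels when you normalise each preparation to itself. To turn a true 20% into 40%, storage would have to remove about half the pH 2 activity while sparing nearly all the pH 4 activity. Such selective damage is unlikely over eleven frozen days.

The other issue is that gastric fluid contains several pepsin isoforms plus gastricsin, which favours a somewhat higher pH, whereas the porcine preparation is mainly pepsin A. That could well explain part of the gap. It would matter if you claimed that human pepsin A itself differs from the pig enzyme, but the mixture is exactly what a stand-in for gastric fluid needs to reproduce.

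You could therefore conclude that porcine pepsin captures the position of the optimum but is not a quantitative stand-in at pH 4. Matched to human fluid at pH 2 and 37 °C, it would underestimate haemoglobin digestion at pH 4 about twofold, which matters when modelling a meal-buffered or acid-suppressed stomach. Use it where your maps agree, and elsewhere use human fluid or match activities at the working pH. The result describes relative initial activity on haemoglobin, so the twofold factor shouldn't be assumed for other proteins or for prolonged digestion.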